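**Staining released trichomes**

Enclosed material can test as missing, even when controls work. A peptide shed by bacteria in a reactor may barely register after acid treatment and chromatography, probably because membrane vesicles shelter it. Added free peptide reads normally, having no wrapping, while a detergent-treated sample on a gel reveals the overlooked product.

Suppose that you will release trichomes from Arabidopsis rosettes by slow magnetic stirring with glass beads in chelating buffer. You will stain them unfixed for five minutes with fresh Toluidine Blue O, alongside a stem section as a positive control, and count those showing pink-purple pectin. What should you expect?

The control is more exposed than the sample, so it cannot reveal a failure of access. Like the free peptide, the section will respond well. Most trichomes, probably still sealed like the vesicles, will stay faint, falsely suggesting little pectin.

Vortexed trichomes colour in five minutes, but stirred ones need about an hour. Waiting is enough, and no detergent is required.

1. Mix 20 µL of rinsed suspension with 20 µL of 0.02% dye.
2. Keep the closed tube in the dark at room temperature for 60 minutes.
3. Score whole trichomes, including unstained ones in the total.
4. If many are still pale, extend staining before drawing conclusions.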